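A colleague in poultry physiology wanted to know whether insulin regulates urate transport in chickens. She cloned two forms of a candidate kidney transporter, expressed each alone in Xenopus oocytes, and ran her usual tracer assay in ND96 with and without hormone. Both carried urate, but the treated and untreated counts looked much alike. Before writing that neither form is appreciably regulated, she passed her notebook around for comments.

Flat data like these can arise when a transporter is unregulated, but also when the bath dampens the oocyte's native insulin response. ND96 contains 2 mM K⁺, enough to hide severalfold stimulation and leave the wrong isoform looking more responsive. Further replicates in that buffer would reproduce the problem. I recommend the following repeat.

First, check that both proteins still transport without external potassium, because this approach is unsuitable if they require it.

Next, make the change that matters most. Keep ND96 for expression, but wash the oocytes into potassium-free solution for both hormone exposure and tracer uptake. The isotonic recipe is 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Raising potassium to depolarize the cells is no substitute. Try 50 nM to 1 μM insulin for 30 minutes, followed by an hour of uptake at 25°C, and verify linearity under stimulation. Carry ND96 groups alongside, with untreated and water-injected oocytes in each solution.

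After subtracting background, divide stimulated by basal uptake and also take their difference. Losing potassium may lift one form's baseline more than the other's, so quite different ratios can represent similar added transport. Label any ranking with its buffer.

Before believing another negative, blot for an insulin-induced rise in phospho-Akt. Include human OAT10, which should respond, and OAT4, which should not, loading both with their counter-anions. If stimulation appears, 50 μM LY294002 should almost eliminate it by blocking PI3K. Test the inhibitor alone too, since it reduces resting uptake.

Whether these chicken proteins will respond is unknown. A positive result would show that their urate uptake can be regulated under artificial conditions, without giving its size in birds. The mechanism is also unsettled, so measure phospho-Akt and voltage in both solutions before crediting stronger signaling.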